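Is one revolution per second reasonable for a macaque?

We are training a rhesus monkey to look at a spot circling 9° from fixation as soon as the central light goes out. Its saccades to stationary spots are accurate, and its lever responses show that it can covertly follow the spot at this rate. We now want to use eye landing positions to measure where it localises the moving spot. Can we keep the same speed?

**Best answer:** I would slow it down, because successful tracking does not guarantee accurate saccades. Your spot travels at 2π × 9 × 1, or about 57°/s, where human saccades fall roughly 30% short. Base the limit on acceptable gain, meaning amplitude over radius. A gain of 0.85 allows about 20°/s, and dividing by the circumference gives 0.35 revolutions per second. Wider orbits need proportionally lower rates. These are tentative human values, so measure your monkey's gain at rest and around that limit, keeping short saccades even when they miss the reward window.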